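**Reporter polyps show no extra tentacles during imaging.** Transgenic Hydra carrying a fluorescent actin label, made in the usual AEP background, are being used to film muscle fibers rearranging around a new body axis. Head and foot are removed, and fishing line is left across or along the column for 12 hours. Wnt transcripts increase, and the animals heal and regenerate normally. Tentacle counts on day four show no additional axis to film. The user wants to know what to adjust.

**Likely cause.** The genetic background is the leading suspect. Injury induces Wnt genes in Basel, 105 and AEP, yet AEP does not follow through with ectopic heads. Its normal regeneration is compatible with this, and gentler imaging is unlikely to help.

**Test.** Away from the microscope, trim both ends from reporter, parental and Basel polyps. Immediately impale them transversely at midcolumn for 12 hours, including intact animals as negatives. Compare ectopic tentacles per animal four days after injury.

**Remedy.** If only Basel responds, use Basel or 105 and stain fixed stages with phalloidin. Test the parental stock before acquiring another reporter. If Basel also fails, check the amputations and whether the line stayed in place.

**Additional cause with lengthwise wounds.** The oral end inhibits aboral head formation as it regenerates. Remove the oral half after the 12 hours, or expect few or no aboral heads from any of these strains.

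**Limits.** The strain evidence is sparse and does not cover lengthwise wounds, so verify those separately. AEP reporters may still form extra axes through grafting or drug treatment.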